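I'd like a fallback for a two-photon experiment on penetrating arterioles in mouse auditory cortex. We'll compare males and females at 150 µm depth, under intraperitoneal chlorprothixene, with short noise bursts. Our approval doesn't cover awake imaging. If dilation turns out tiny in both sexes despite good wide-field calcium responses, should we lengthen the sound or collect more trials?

Both options leave in place something that every animal receives, the sedation. When a drug restrains the responding tissue itself, more input may achieve nothing, and more averaging only measures the remnant precisely. Active cortex with still vessels would fit that pattern, and you could wrongly decide that the sexes don't differ.

Chlorprothixene can nearly abolish dilation without obviously changing wide-field calcium signals, and going from 0.2 to 2 seconds of sound doesn't bring it back. Since labs report differing results, check your silent trials: unusually small spontaneous diameter fluctuations would support this explanation. Then image without chlorprothixene, under about 1% isoflurane in both sexes, once diameters stabilise. Dilation should arrive later than in awake mice, and clearly exceed silent-trial variation. If it's still weak and resting vessels look enlarged, check the vaporiser, as responses reportedly fall above about 1.5%.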